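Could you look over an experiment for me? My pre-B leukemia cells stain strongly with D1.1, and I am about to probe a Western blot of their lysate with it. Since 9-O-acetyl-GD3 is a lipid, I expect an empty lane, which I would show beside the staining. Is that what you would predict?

Predicting an empty lane overlooks the proteins that D1.1 binds. Expect many bands, including one near 100 kDa attributed to sialylated nucleolin and another near 75 kDa. Sialic acids on proteins can keep their 9-O-acetyl groups through electrophoresis and transfer. Your staining therefore cannot be credited solely to ganglioside.

Image the whole membrane, then immunoprecipitate nucleolin and probe it with D1.1, because that assignment is indirect and your cells may differ. To demonstrate the ganglioside, extract lipids without alkali and use thin-layer immuno-overlay or mass spectrometry.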